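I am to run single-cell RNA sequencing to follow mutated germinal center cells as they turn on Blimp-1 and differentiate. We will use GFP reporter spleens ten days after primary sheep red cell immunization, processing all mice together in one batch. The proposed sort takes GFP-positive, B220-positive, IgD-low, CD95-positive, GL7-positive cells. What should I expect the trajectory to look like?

Batch effects would be most people's first worry, but everything will be processed together.

What bothers me is following a change while requiring every cell to retain a feature of the starting state. An inflexible criterion removes whichever real cases lack that feature, and what remains seems to confirm it. I remember this from maize, where insisting that all fertile descendants carry a candidate mutation can eliminate the true one, because a few plants become fertile through other mutations.

My version of that insistence is GL7. These cells apparently give it up as Blimp-1 goes up, so I expect a trajectory crowded at the beginning and thin at the far end. I might then claim that late intermediates scarcely exist, having sent them to waste. I can't say how many until I count them.

I'll propose keeping the B220, IgD and CD95 gates, then reading GL7 and GFP together. We should take GL7-positive cells at both reporter levels, plus bright cells with little or no GL7, which are also mutated. GL7-negative dim cells must stay out, since they are mostly germline and probably extrafollicular. So must conventional B220-intermediate plasma cells, although I won't exclude on CD138 alone, because late germinal center cells express it too.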